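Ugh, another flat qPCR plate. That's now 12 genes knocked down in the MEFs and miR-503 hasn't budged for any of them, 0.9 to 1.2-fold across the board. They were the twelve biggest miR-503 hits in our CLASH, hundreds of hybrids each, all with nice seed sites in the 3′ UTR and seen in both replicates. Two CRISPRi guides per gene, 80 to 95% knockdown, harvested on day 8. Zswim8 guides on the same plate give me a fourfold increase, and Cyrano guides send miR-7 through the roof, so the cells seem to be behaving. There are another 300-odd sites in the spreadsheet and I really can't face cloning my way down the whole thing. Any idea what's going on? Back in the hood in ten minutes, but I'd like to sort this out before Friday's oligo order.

Your ranking is the likeliest problem, since the controls show the assay works. The biggest CLASH hits are mostly ordinary seed targets, whereas triggers usually also pair extensively with the miRNA's 3′ end and may give few hybrids. Search your sheet for Lrrc58, the likeliest miR-503 trigger in MEFs. I'd put it on Friday's order regardless.

These are the possibilities, in the order I'd tackle them:

- The trigger is further down the list. Extend each fragment by about 25 bases each way and fold it against full-length miR-503 with RNAduplex. Keep UTR and noncoding RNA sites with a perfect seed match, at most seven consecutive mismatches after it, six or more consecutive pairs in the miRNA's last 13 nucleotides, and positive vertebrate phyloP for both paired segments. Rank by binding energy of the miRNA's 3′ region alone, most negative first. If you have Zswim8 knockout CLASH, break ties by enrichment there, normalised to total miR-503 hybrids.
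- Two or more triggers share the job. Losing one might barely register, so knock down the best-paired candidates together if singles fall short of your fourfold ceiling.
- The trigger never reached the spreadsheet. Check whether the pipeline dropped low-count sites, lncRNAs (even nuclear ones) or coding sequences, then scan all MEF-expressed transcripts for the same pairing.

The quickest check is to refold the whole list, which should take an afternoon. This ranking may not hold everywhere, so run your miR-7 hybrids alongside and check that Cyrano comes out near the top. If your twelve have only seed pairing, that's very likely your explanation and you can drop them. Keep any with strong 3′ pairing for the combinations.

For Friday, order two guides each for the best five or six genes, and keep the same controls and day 8 harvest. Add assays for the passenger strand and primary transcript to exclude increased transcription. Don't use the co-transcribed miR-322-5p as your unchanged control, because it's Zswim8-sensitive too. Once something moves, delete just its site with Cas9 to confirm it.

If that round is also flat, I'd relax the filters and compare CLASH in Zswim8-depleted and control MEFs before cloning any more.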